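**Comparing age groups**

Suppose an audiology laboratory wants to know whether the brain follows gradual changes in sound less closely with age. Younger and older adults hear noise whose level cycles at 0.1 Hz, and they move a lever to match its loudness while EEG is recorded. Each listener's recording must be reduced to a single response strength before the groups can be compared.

Base the comparison on 0.1 Hz alone. Continuous rating can raise the harmonics with little effect on the fundamental, so summing them could make different lever habits look like sensory aging. Harmonics qualify only if they persist in passive listening, a control worth recording because the evidence remains sparse.

Begin by removing brief, repeating evoked responses identically in both groups, as these also produce peaks. Then subtract the adjacent bins' mean log power from that at 0.1 Hz. Sound may leave no dependable fundamental, so interpret age differences only if scores exceed zero and phases align across trials.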